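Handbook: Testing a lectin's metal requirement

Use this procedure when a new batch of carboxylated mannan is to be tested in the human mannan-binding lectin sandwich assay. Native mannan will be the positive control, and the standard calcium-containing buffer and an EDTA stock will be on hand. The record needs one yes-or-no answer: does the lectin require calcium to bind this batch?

Measuring how much signal carboxylation costs calls for several calcium levels, because extra calcium narrows the gap from native mannan. This record asks only whether calcium is required, so the usual test is enough.

1. Run both mannans in standard buffer to confirm that each gives signal.
2. Repeat with EDTA in excess over calcium, since chelation abolishes the signal from both.
3. Include blanks for each condition to define background.
4. Record binding as calcium-dependent if EDTA brings the signal down to the blank.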